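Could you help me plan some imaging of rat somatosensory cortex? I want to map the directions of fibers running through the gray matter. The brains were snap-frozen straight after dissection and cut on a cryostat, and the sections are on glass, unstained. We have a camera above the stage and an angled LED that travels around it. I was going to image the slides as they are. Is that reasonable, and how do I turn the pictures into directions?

Your sections are fresh-frozen, so they have never been embedded or dewaxed. The preparation problem in cortex arises with paraffin material, where xylene leaves gray matter orientations buried in noise and staining brings back only some. Such sections are best scanned while still waxed. Frozen sections work without wax, so go ahead with ordinary computational scattered light imaging.

Remove dust from the bare glass and set the LED to roughly 45°. Pick an exposure that avoids saturation on your tissue, then leave it unchanged for a complete revolution at 10–15° intervals. Photograph a diffuser at those same positions. Blur and normalize these references, and divide each tissue picture by its counterpart.

Next, plot brightness against LED position for every pixel. Two peaks approximately opposite each other indicate an in-plane direction of (φ₁ + φ₂)/2, modulo 180°, and further pairs indicate crossings. Look for locally consistent cortical directions that repeat in the next section. Remember that oriented structures other than axons also contribute.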